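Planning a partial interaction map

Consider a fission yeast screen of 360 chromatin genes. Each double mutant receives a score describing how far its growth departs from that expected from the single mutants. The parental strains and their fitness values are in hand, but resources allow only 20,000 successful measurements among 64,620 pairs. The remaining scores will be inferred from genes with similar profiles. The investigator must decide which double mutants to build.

Let coverage decide. Scatter measurements at 60% or more, but at 50% or less, prefer complete profiles for a random reference panel. The interval between is unsettled.

The likely reason is that recognizing similar genes requires common partners. Scattering a fraction f across N genes gives about Nf² of them, here only 34. Giving every gene equally many crosses does not raise this average.

A panel of m genes, crossed with all others and among themselves, costs m(N − m) + m(m − 1)/2 measurements. Here, 57 randomly drawn genes cost 18,867 and give the other genes 57 common partners. Spend the remainder on random validation pairs outside the panel.

Find neighbors by root mean squared difference over common partners. Predict A–B by linear regression on five scores linking A to B's nearest neighbors, five for the reverse, and 25 between their neighbors, passing over gaps. Keep validation scores out of these calculations, then correlate them with the predictions.

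The advantage has not appeared consistently across laboratories. Before committing, test both designs by repeatedly masking a similar dense map, if available.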